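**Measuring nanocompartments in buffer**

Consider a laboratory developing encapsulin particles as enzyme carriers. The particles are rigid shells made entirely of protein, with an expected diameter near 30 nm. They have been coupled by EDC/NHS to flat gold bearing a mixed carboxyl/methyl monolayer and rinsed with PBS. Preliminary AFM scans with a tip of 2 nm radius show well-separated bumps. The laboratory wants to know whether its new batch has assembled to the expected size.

These shells are rigid and have no lipid membrane, so the existing surface is suitable and measurement can proceed as usual.

Attachment chemistry becomes a serious concern with soft, membrane-bound objects such as exosomes. A mixed monolayer activated with EDC/NHS can pull them flat and may rupture them or capture an unrepresentative subset. Their calculated diameters can then fall by about half, which no volume correction repairs. For those samples, mica coated with poly-L-lysine and glutaraldehyde is the better starting point. A stiff protein shell has no bilayer to spread, and its height should depend little on which of these supports holds it.

The measurement has six steps.

1. Keep the chip under PBS and scan within a day of preparation. Use tapping mode, a cantilever near 0.1 N/m, and the lowest force that tracks the particles.
2. Level each image using the bare background, excluding particles from the fit so that their heights are preserved.
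3. Measure height H and width at half height W for about 100 isolated particles from several fields.
4. Calculate the lateral diameter as D = W cos θ − 2r(1 − sin θ), where θ is the tip half-angle and r is its radius. The approximation applies because these rounded shells are much taller than the 2 nm tip radius.
5. Calculate the equivalent spherical diameter, (D²H)^(1/3), and report its distribution alongside the heights. Height is especially useful because tip broadening does not inflate it.
6. Compare both distributions with the expected 30 nm. Features of normal height but excessive width probably represent clusters and should be counted separately.

Direct evidence that protein particles are insensitive to the support is limited, but routine electron microscopy of the batch provides a simple check. Sizes near the expected value support correct assembly, and there is no reason to prepare a different substrate.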